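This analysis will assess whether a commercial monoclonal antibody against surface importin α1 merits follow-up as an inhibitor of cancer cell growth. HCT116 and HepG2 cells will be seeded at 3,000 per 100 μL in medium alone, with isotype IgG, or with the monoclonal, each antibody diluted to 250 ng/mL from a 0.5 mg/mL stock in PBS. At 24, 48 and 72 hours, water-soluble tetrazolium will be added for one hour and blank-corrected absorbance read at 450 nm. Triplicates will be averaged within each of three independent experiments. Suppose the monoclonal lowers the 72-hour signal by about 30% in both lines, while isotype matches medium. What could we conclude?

Let's start with what makes the colour. Cells reduce the tetrazolium, so absorbance reflects cell number multiplied by reducing activity per cell. If the monoclonal did nothing, we would expect it to match isotype and medium. A repeatable 30% drop means that something in that preparation changes the cells, since so little IgG will not appreciably affect the dye itself.

Could the preparation simply be toxic? The obvious suspect is azide, which the isotype might not share. Going from 0.5 mg/mL to 250 ng/mL is a 2,000-fold dilution, so even 0.1% azide, about 15 mM, becomes roughly 8 μM. We would generally need hundreds of micromolar or more to suppress these cells that much. Any glycerol falls to a few hundredths of a percent, and trace endotoxin is an unlikely inhibitor of these lines. The antibody itself is about 1.7 nM, which is plausible for high-affinity binding but far too little for a bulk protein effect. General toxicity is therefore unlikely.

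Next we ask whether less colour means fewer cells. Metabolism per cell would have to fall by the full 30% to explain everything. That is possible, but a modest growth effect is sufficient: we only need to lose about half a doubling over three days. A gap that widens from 24 to 72 hours would support that reading. If the control wells approached saturation, we would tend to underestimate the effect.

We can conclude that this monoclonal reduces the viable-cell signal in both lines beyond any generic IgG effect, most likely by reducing cell accumulation, and that it merits follow-up. We have not yet separated slower division from death or shown that surface importin α1 mediates the effect. For that, we would run a dose response with direct counts and a death marker, then try antigen competition or a second antibody.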